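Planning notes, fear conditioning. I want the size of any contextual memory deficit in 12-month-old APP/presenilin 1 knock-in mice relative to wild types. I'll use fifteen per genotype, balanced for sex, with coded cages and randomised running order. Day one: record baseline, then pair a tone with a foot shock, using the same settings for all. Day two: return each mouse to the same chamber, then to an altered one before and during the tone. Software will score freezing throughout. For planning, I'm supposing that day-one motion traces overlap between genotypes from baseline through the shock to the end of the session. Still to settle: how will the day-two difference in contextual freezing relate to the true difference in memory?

Freezing on return to the training chamber reflects how well a mouse has linked that place with the shock and retained the link. It also depends on how strongly the shock registered and on the animal's general tendency to keep still, so those need to be comparable between genotypes.

Could the knock-ins simply feel the shock differently? A weaker effective shock would produce less freezing and mimic a memory deficit, while a stronger one could mask it. A difference large enough to matter should show in the burst of running and jumping during the shock, or in the freezing that follows. The day-one traces overlap through both periods, so unequal pain sensitivity is not a credible explanation for a sizeable day-two gap. The matching baselines also argue against hyperactivity or a scoring bias. I can keep the same shock settings and do not need a separate pain threshold experiment.

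Day two supplies further interpretation. Low freezing in the altered chamber before the tone will show that fear is specific to the training context. Similar tone freezing alongside reduced contextual freezing would indicate a selective contextual deficit, whereas a reduction in both would indicate a broader fear memory deficit. Coded cages, randomised order, balanced sexes and automated scoring protect the comparison from handling and observer effects.

The day-two difference should therefore be a fair estimate of the true difference in contextual fear memory, as expressed in freezing, with ordinary sampling error. I'll report wild-type minus knock-in percentage time freezing over the same fixed interval, using each mouse as one observation. With fifteen per genotype, the 95% confidence interval will extend roughly 0.75 standard deviations either side, or about 11 percentage points if the standard deviation is 15. If the knock-ins freeze clearly less, I'll read that as a memory deficit of about the measured size.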